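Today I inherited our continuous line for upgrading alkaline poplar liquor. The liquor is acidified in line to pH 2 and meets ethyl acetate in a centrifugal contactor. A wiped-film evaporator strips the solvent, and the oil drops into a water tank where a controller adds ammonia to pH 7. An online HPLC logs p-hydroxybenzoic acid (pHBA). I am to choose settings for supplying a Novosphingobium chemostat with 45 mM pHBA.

That controller neutralizes every extracted acid, while the HPLC reports only pHBA. At perhaps four ammonium ions per pHBA, I would be supplying 180 mM ammonium, and conversion starts suffering around 100 mM. Slower pumping will not lower that incoming concentration.

I will run the contactor at pH 5.5, where stronger acids should stay behind, then back-extract into plain water, concentrate and neutralize. Dividing the ammonia molar flow by the pHBA molar flow should give nearly 1. This is unproven on our line, so I will verify that ratio, recovery and conversion.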